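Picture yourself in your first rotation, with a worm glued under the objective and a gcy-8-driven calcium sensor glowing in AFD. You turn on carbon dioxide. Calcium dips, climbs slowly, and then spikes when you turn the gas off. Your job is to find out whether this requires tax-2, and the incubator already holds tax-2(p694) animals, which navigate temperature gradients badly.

Image those worms, but put the null, tax-2(ot25), beside them. A promoter allele can spoil behavior without acting as a null in your neuron. Here p694 strengthens the slow climb, while ot25 eliminates it, so p694 alone would persuade you that the climb needs no TAX-2. Neither wipes out everything, so measure dip, climb, and spike separately, each as a fractional change from before its gas switch. And expect a faint null, because gcy-8 itself depends on tax-2. Keep dim animals, genotype them, expose longer, and match your wild-type settings.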